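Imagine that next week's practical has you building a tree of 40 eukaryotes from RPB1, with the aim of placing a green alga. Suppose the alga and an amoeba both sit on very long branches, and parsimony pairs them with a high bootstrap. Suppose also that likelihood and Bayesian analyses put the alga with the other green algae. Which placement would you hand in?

Now, a single deep protein tree does call for outside corroboration when slow sequences form an unexpected clade that model-based methods strongly support. But look at our pair. Both are fast, parsimony joins them, and the models send the alga back to its known relatives. That is the familiar signature of long-branch attraction, and the ordinary diagnosis is enough. You can rerun without the amoeba as the routine check. Hand in the placement among the green algae, and describe the parsimony pairing as a long-branch artifact.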